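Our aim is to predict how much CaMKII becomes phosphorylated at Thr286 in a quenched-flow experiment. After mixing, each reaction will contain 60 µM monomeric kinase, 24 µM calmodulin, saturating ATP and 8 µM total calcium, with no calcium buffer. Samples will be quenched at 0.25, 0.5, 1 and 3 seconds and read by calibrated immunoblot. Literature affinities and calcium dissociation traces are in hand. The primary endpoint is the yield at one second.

The primary model will follow calcium loading kinetically, lobe by lobe. We will not obtain fully loaded calmodulin (CaM4) from the equilibrium Adair-Klotz equation. With so little calcium and time, that approach can overpredict yield by two orders of magnitude, despite the severalfold loss from excluding partly loaded calmodulin from binding.

Each lobe will hold zero, one or two ions, giving nine free and nine kinase-bound species governed by mass action. Free and bound calcium will always sum to 8 µM. In every cycle, kinase binding will tighten calcium affinity by the same factor that calcium loading tightens kinase affinity. The dissociation traces will apportion that factor between on and off rates. Calmodulin-bound subunits will pair and react at about 1 per second with CaM4 and 0.05 to 0.1 per second with one full lobe.

We will plot all species, confirm that summed CaM4 never exceeds 2 µM, and rank sampled parameters by partial rank correlation with the endpoint. The shortcut's bias is known only from modeling, so we will test both predictions against the blots.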